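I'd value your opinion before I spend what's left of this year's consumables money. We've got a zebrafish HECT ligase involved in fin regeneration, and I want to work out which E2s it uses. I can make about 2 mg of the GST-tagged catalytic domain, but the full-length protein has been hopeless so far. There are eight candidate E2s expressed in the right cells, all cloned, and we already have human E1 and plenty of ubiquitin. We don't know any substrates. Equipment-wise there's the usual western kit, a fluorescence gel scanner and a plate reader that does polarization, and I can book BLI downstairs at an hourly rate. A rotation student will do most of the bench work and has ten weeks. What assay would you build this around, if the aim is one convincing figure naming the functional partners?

I'd build it around a gel-based autoubiquitination assay with fluorescent ubiquitin, comparing all eight E2s side by side. It needs no substrate, is quantitative on your scanner and is easy for a student to learn. Spend the money on labeled ubiquitin and gels. I'd skip BLI, because E2 binding to HECTs is weak and doesn't reliably predict transfer.

Start with 20 µl reactions containing 100 nM E1, 1 µM E2, 1 µM HECT and 25 µM ubiquitin (about a tenth labeled, at the N terminus) in 50 mM HEPES pH 7.5, 100 mM NaCl, 5 mM MgCl2, 2 mM ATP and 0.5 mM TCEP. Sample at 0, 5, 15 and 45 minutes at 28 °C and run reduced. That's under 2 µg of ligase per reaction, so you have plenty. Include no-E2, no-ATP and HECT catalytic cysteine-to-alanine controls, with human UbcH5b or UbcH7 as a likely positive. Run any Ubc13-type candidate with and without its variant partner, watching for monoubiquitination and free chains.

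First check on a nonreducing gel, without ligase or partners, that human E1 charges every E2, since otherwise a negative means nothing. Also check that your construct ends at the native C terminus, as a tag or truncation there can kill HECT ligation.

Retest each hit beside its own catalytic cysteine-to-alanine mutant at equal concentration. A truncated GST-HECT may give a smear with an E2 that can't carry ubiquitin, even when the no-E2 lane is clean. Whether yours will is unknown, so count only smears that need the E2's cysteine.

Then confirm the hits by single-turnover transfer. Charge the E2, stop charging with EDTA, add the HECT and sample from 15 seconds to 10 minutes, with and without DTT in the sample buffer. A DTT-sensitive HECT-ubiquitin band, absent with the HECT cysteine mutant, shows direct handoff. This also becomes your main assay if autoubiquitination is weak or a dead E2 gives a smear (in that case, purify the charged E2 away from E1 first). Repeat the best hits with GST cleaved off, since it dimerizes and can act as the acceptor. Polarization is only worth developing if you later want a larger screen.

Allow three weeks for proteins and the HECT mutant, two for charging and pilots, three for E2 mutants, triplicates and transfer assays, and two spare. The figure would show charging, the eight-E2 panel with initial rates, the dead-E2 controls and direct transfer. Describe the hits as partners of the catalytic domain, since full-length preferences could differ.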